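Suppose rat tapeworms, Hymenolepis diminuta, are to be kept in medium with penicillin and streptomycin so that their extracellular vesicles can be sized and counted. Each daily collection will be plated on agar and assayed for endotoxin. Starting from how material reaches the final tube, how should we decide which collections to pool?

The tube holds whatever enters the medium and separates with vesicles. Any mycoplasma present would do so. They resist penicillin, often tolerate streptomycin and escape both planned checks, so passing those checks leaves their presence unknown. It follows that every day's medium needs its own mycoplasma assay.

Withhold positives and confirm them by PCR. Then try washing and culturing fresh worms with ciprofloxacin, penicillin, streptomycin and amphotericin B. That combination is briefly reported to work for Ascaris suum but is unproven in tapeworms, so retest. Pool only collections that pass both plating and the mycoplasma assay.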